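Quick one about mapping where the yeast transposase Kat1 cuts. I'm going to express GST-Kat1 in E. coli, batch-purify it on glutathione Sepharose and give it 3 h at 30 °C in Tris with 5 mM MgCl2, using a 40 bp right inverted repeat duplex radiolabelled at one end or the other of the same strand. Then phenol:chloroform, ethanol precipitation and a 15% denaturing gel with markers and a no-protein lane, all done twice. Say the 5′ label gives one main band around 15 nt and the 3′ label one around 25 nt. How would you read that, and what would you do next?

I'd read that as one main cut in the labelled strand, about 15 nt from its 5′ end, and most likely made by Kat1. Next I'd map it to the nucleotide and label the other strand.

The two fragments add up to 40 nt, as expected from a single internal break. E. coli nucleases can come through a one-step GST purification, and your no-protein lane wouldn't reveal them. However, exonucleases would give ladders or release the label, and a nonspecific endonuclease would usually cut at many positions. Neither readily explains one dominant, complementary pair of fragments from the transposase's own recognition sequence.

For exact mapping, run the products beside a sequencing ladder of the same oligo, allowing for end chemistry and any nucleotide added during 3′ labelling. Include an identically purified active-site mutant, which should lose both bands and confirm the assignment. Labelling the opposite strand will tell you whether this is a nick or a double-strand break, give any stagger, and could reveal a hairpin as an unexpectedly long product.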